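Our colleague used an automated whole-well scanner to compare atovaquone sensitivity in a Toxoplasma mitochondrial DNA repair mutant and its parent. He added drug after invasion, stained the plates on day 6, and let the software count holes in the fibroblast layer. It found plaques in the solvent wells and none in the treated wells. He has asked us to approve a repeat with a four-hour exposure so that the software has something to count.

The repeat should keep the drug on and run longer. The scanner detects cleared monolayer, and a repair mutant can remain alive in atovaquone for a week without producing any. A four-hour exposure would change the question to recovery after washout.

He should again allow 4–5 hours for invasion before replacing the medium with drug. On days 5 and 7, he should examine spare plates at high magnification. Clusters of healthy vacuoles reveal survivors that the software misses. The undisturbed treated plates of both strains should then be fixed together at about day 12, with an extra set fixed on day 5 to catch rapid growth. Solvent controls need separate plates, fixed at days 5–7 while countable.

After checking under a stereomicroscope that the size filter retains small plaques, he can calculate each strain's percent survival as 100 × treated count / solvent count and state both fixation days. Support for this timing comes from a single lineage, so he should confirm on the spares when clusters become countable.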